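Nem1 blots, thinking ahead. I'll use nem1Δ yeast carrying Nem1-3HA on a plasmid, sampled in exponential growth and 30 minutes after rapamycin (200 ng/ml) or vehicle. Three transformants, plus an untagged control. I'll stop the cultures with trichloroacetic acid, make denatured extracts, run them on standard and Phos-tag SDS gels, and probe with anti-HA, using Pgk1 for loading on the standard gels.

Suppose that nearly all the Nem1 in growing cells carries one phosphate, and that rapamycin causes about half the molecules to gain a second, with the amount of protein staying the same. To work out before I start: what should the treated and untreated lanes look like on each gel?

Let's draw the molecules first. Before treatment, we have almost entirely singly phosphorylated Nem1. Afterwards, we have about half with one phosphate and half with two. A phosphate adds only about 80 daltons, which a standard gel usually won't resolve, whereas Phos-tag binds phosphate groups and slows the protein.

Could a slower band reflect another modification or odd migration? To mislead us, that species would have to appear within 30 minutes of rapamycin, involve about half the protein and shift only on Phos-tag. That is unlikely, since a bulky modification should also show on the standard gel, and acid fixation limits changes during extraction. A phosphatase-treated aliquot would confirm the assignment and mark the unphosphorylated position, since shift distance alone doesn't count phosphates.

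On the standard gel, we expect one Nem1 band of similar position and intensity in all tagged samples, with even Pgk1. On Phos-tag, growing and vehicle-treated cells should give one main band, already retarded relative to unphosphorylated Nem1. Rapamycin should give two roughly equal bands, one at that same position and one above it, each with about half the original intensity. We expect little or no unphosphorylated band, and no Nem1 signal in the untagged control.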